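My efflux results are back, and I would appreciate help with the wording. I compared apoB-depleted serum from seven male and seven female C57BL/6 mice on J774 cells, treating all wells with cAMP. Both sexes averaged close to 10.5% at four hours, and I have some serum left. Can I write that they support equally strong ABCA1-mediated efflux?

No. Probably only about 1 percentage point (range 0-2) of your 10.5% involves ABCA1, and interpreting it like human serum can exaggerate that share severalfold. One sex could have twice the other's component while the totals looked alike.

For now, report total efflux and call the ABCA1 share unmeasured but probably small. That expectation rests on sparse evidence, so rerun your remaining sera with and without cAMP, at least in triplicate. After correcting for each condition's blank, subtract untreated from treated efflux, retain negatives, and compare the sexes using one difference per animal.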